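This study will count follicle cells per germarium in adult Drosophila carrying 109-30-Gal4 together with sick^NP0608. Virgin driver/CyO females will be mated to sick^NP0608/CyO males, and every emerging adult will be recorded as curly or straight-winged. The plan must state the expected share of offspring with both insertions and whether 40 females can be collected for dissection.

**Expected yield.** We will assume approximately zero adults of this genotype. The conventional one third treats the driver as neutral. However, 109-30-Gal4 lies in *sickie* (*sick*) and fails to complement the lethal NP0608 allele. We will not attribute this to disruption of *sick*, because a shared lethal elsewhere has not been excluded.

**Verification.** The failure is only briefly documented, so a small cross will check for survivors. We will report straight-winged adults as a fraction of all n scored. If there are none, we will also report (2/3)^n, the probability of that outcome under full viability, having scored enough to make it small. Any survivors will be examined for health and fertility.

**Substitutions.** Before expanding a cross with any other driver or allele, we will identify the driver's host gene and repeat this test.

**Decision.** The study will not depend on collecting 40 such females. Loss of *sick* function will instead be examined by RNAi in marked clones, with the same driver in control clones.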